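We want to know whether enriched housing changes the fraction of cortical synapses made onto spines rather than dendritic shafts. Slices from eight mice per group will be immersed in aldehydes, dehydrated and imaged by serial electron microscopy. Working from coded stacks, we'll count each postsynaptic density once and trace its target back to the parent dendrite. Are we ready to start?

The usual objection is scorer bias, which your coding handles.

You are also inferring living anatomy from preserved tissue, where delicate parts can fare worse than sturdy ones. Ordinary fixation strips sea urchin embryos of thin projections, for instance, making a protein on them seem confined to cell bodies. In your preparation, spine heads can lose nearly half their volume while postsynaptic densities stay unchanged. Findings are mixed, so anyone reporting sizes should calibrate each separately.

That error needs a dimension to act on, however, and your result is a ratio of counts. A smaller head still traces back as a spine, and still counts once. Run the plan as written.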